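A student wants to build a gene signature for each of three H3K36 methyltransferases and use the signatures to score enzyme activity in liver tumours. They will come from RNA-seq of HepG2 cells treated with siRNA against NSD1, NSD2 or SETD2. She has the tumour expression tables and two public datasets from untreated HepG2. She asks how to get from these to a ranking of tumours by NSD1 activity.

**1. How should she confirm, before anything else, that her cells express each enzyme?**

In both untreated datasets, she should divide each gene's value by the protein-coding total and multiply by 1,000,000. Values below about 1 are suspect. NSD1 mRNA is nearly absent from HepG2, at about 1% or less of the modestly expressed gene TBP. She should then test her own stock by RT-qPCR and western blot beside an expressing line, including a control without reverse transcriptase.

**2. What would the ranking mean if she skipped this?**

It would probably reflect off-target effects and noise. An siRNA can change genes even when its target is missing, and any gene list will yield tumour scores. Published NSD1 phenotypes in HepG2 offer no guarantee, because their explanation is unresolved.

**3. Where should the signature come from?**

She should use a line verified to express NSD1 and check key genes with independent siRNAs or rescue. HepG2 qualifies only if her stock shows a correctly sized band that disappears on knockdown. Otherwise, its libraries should go to the expressed enzymes.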